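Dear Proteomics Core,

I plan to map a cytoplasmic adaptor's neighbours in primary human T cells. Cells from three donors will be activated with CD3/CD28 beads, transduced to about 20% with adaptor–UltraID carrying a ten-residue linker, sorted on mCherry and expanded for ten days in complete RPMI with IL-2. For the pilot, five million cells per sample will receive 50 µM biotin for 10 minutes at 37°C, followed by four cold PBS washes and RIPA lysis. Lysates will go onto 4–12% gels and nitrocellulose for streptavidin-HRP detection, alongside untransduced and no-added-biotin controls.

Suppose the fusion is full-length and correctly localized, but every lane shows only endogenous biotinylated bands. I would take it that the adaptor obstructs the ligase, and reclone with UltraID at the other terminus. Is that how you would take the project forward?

Before blaming the fusion's geometry, I want to trace what the ligase has experienced. Standard RPMI contains roughly 0.8 µM biotin, so it has had some substrate throughout ten days of expansion. That could blur the difference between pulsed and unpulsed cells, but it should produce extra bands in both relative to untransduced cells. It cannot by itself explain their absence.

Detection also seems broadly functional, because the endogenous carboxylases appear. Sorting should have removed most untransduced cells, and neither cold washes nor RIPA will remove covalently attached biotin. A full-length, correctly localized fusion argues against cleavage or mistargeting, although it says little about whether enough enzyme is present.

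The cells themselves concern me more. Ten days into expansion, T cells may be returning towards rest, with less cytoplasm, lower transgene expression and reduced nutrient transport. Added biotin must cross the membrane and accumulate before the ligase benefits, and ten minutes may be too short. The endogenous bands do not settle this, because those proteins collect biotin over days through a dedicated, high-affinity enzyme. A working UltraID could therefore be short of free biotin during both culture and the pulse, or too scarce to show above background.

Obstruction remains possible with a ten-residue linker. However, an enzyme merely screened from its neighbours would usually still label itself or the attached adaptor. Seeing no band even at the fusion's size suggests very little labelling overall, which could reflect either misfolding or these cellular conditions. Swapping termini might cure the first but would leave the second untouched.

I would hold off recloning, as I am fairly confident this blot alone risks a false diagnosis. I would make two additions: unfused cytoplasmic UltraID at comparable expression in the same donors' cells, and a biotin time course from ten minutes to several hours. I would reclone only if the free enzyme labels while the fusion stays silent.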